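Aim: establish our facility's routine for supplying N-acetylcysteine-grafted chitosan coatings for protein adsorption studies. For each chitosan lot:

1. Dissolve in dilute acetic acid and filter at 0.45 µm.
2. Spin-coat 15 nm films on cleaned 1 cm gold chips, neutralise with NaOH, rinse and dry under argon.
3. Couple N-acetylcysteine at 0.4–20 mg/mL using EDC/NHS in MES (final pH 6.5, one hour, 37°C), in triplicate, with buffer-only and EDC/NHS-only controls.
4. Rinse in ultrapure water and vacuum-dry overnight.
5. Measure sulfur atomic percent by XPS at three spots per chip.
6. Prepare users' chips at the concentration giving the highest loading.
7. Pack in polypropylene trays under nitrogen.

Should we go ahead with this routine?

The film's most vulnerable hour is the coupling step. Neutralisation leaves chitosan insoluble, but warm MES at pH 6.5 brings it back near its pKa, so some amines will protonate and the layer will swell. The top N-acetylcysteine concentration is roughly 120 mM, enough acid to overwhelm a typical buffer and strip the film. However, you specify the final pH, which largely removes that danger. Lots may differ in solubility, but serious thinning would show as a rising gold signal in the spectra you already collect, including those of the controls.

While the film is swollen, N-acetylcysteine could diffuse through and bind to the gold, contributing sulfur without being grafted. Would the film stay in place if that happened? Nothing anchors the chitosan except adsorption, and thiols bind gold much more strongly than its amines and hydroxyls do. A large excess of N-acetylcysteine could replace those contacts and lift off part of the coating, even at the correct pH. The controls contain no thiol, so they would look sound.

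That could distort the ranking badly. XPS samples roughly the top 5–10 nm, so sulfur on the metal is mostly hidden under 15 nm of chitosan but becomes visible as the film thins. Sulfur would then rise because coating was being lost, and step 6 would select that condition for every user. The gold signal would warn of it, but your routine acts only on sulfur. A little retained reagent or disulfide matters less than supplying partly stripped chips for protein adsorption.

I would not go ahead with selection by highest sulfur. Displacement is a risk rather than a certainty, so test for it in each lot: measure dry thickness by ellipsometry alongside Au 4f, and reject concentrations giving thinner films or more gold than the buffer-only control. Then, among intact films only, use the lowest concentration at which the thiol and disulfide signal near 164 eV levels off.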